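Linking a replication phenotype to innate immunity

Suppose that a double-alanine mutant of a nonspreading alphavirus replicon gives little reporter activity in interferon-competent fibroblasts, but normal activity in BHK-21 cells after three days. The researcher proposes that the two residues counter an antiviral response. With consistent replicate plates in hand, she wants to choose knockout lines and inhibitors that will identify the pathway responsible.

Sequence the replicon RNA from the permissive cells before choosing any knockout. The immune hypothesis requires that the mutant itself thrives there. However, an error-prone polymerase can restore wildtype sequence, which may take over in one line and not another. A defect common to both then looks cell-specific, however well the plates agree.

Retain input transcript and collect RNA at intervals from 4 to 72 hours. After DNase treatment, amplify the mutated region with and without reverse transcriptase. Verify that RNA levels stand well above a polymerase-dead control, so that residual input does not dominate. Because consensus calls conceal mixtures, measure each altered position directly:

Wildtype fraction = wildtype peak height / sum of peak heights.

Score a rising fraction as reversion, withdraw those reporter values as fitness estimates, and repeat from a freshly verified clone to address contamination. Immune experiments become worthwhile when the entire replicon is stable, early kinetics are normal, and poorer wildtype amplification in fibroblasts does not explain the contrast. Evidence on how often takeover occurs is thin, so check each mutant that gives signal.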